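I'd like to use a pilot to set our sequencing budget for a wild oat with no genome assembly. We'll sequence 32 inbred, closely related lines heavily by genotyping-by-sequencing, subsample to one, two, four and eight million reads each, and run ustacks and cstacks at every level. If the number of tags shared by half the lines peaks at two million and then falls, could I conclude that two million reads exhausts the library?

Your curve measures the library only after software has matched its contents across samples. Sampling a finite collection more thoroughly should give a rise and then a plateau. A decline means that processing is removing things, and the peak then marks only where losses overtake gains.

In your pipeline I would suspect cstacks, which can silently lose most shared tags as coverage grows. Sequencing errors may make deep loci look like repeats, but that remains a guess. Budgeting at the peak could leave you with fewer markers and thinner genotypes than the library can provide.

Redraw the curve with a different merge. At each depth, put every line's consensus sequences into one FASTQ file, with unique names identifying the line and fixed high quality scores. Run ustacks on that file with `-m 1`, because one record stands for one locus, and `-M 1` for your inbreds. Keep tags present in at least 16 lines. Collapse those with at least 98% blastn identity before aligning reads, or separated alleles will mask SNPs. This curve should level off, and you can budget where it does, provided that most genotypes have about eight reads.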